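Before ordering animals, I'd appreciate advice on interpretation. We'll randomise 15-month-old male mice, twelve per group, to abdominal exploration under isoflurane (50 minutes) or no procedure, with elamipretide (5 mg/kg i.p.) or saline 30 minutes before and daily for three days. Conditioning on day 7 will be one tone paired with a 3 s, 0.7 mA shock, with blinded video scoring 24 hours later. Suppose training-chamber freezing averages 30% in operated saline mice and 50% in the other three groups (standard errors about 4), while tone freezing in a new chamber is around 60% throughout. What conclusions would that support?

Freezing is only stillness, so I would first ask whether altered movement or anxiety could produce this pattern without a change in memory. Lingering pain or lethargy would tend to make operated mice stiller, whereas yours would freeze less, and testing comes eight days after surgery. Hyperactivity or a general change in fearfulness should also shift tone freezing, yet that sits at about 60% in every group, with room to move either way. The drug doesn't simply promote stillness either, since unoperated mice score 50% with or without it, and dosing ends several days before training. A general performance effect is therefore a poor explanation, and the tone result also indicates that all groups sensed the shock and could learn from it.

The 20-point gap between operated saline mice and each other group has a standard error of about 5.7, giving a rough 95% interval of 9 to 31 points. In a two-way ANOVA, the surgery-by-treatment interaction would be 20 points with a standard error of about 8, or p around 0.02. That is the comparison to report for protection.

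Those results would support the conclusion that abdominal surgery under isoflurane impairs contextual fear memory in these mice while sparing cued memory, the pattern expected of hippocampal dysfunction. They would also support elamipretide given around surgery preventing that deficit, keeping performance at about control level, with no evident effect in unoperated animals.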